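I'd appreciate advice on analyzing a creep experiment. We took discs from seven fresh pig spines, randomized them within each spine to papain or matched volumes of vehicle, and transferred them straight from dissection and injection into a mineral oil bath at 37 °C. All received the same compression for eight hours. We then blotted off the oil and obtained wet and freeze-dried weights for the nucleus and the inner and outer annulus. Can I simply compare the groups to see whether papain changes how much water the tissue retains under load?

Yes, that comparison answers your question. I would hesitate if the discs had rested unloaded in culture medium. There, the outer annulus of controls can become wetter than fresh tissue, so an apparent loss with papain may really be a gain in the controls. Separating the two takes day 0 discs from the same animals. Your discs went directly into oil, which supplies no water, and both groups received the same injected volume.

Proceed as you intended:

1. Check that the dry weights had stabilized, then express water as 100 × (wet − dry)/wet.
2. Average the discs within each pig for each treatment and region.
3. Calculate the paired papain minus vehicle differences, with confidence intervals corrected for testing three regions.
4. Interpret an interval wholly below zero as poorer water retention under this load.

A small difference would not prove that the enzyme failed, so verify digestion separately. If you later switch to culture in medium, compare fresh and vehicle discs first, because experience with that swelling is mixed from lab to lab.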